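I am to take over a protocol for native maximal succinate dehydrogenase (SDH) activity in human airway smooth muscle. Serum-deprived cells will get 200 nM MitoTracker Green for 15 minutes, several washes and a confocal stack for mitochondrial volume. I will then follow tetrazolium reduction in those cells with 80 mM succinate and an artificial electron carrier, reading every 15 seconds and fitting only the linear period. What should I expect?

The obvious worry is that colour development will level off, but fitting only the linear stretch deals with that. Less obviously, no cell reaches the assay without a probe inside the thing being tested. A probe can take part in the process it reports, and when all samples have it, nothing looks odd. I remember that a tagged fragment used to trace yeast prion aggregates can hide a mutation's effect on their size, possibly by attracting proteins that split them. Modest amounts don't make it inert.

My tracer is the dye, and the exposed quantity is the SDH rate. Yeast can't tell me the direction, but for these cells it is known to be downward. I should expect tidy slopes that probably understate native capacity.

This standard MitoTracker Green loading lowers the rate even after extensive washing, and even with the carrier bypassing the respiratory chain. Binding to mitochondrial thiols might explain it, but that is unproven. I'll replace the dye with matrix-targeted GFP, which leaves activity detectably unchanged: 24 hours of transduction at 37 °C, a wash, then 48 hours without serum. Rates from 20–30 labelled, imaged cells should match those of unlabelled sisters. I also expect higher volume densities than MitoTracker gives, so I won't merge my volumes with dye-based ones.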